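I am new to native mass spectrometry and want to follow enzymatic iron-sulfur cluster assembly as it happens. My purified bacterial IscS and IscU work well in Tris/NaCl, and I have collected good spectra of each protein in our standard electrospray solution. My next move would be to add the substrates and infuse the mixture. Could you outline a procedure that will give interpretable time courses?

Your most important choice is the electrospray solution, because the enzyme has to work in it. The standard one is usually ammonium acetate, which inhibits assembly by IscS and IscU while still giving excellent spectra.

**Begin by replacing it.** Transfer both proteins into deoxygenated 200 mM ammonium formate at pH 8.0, with oxygen under 2 ppm. Remove zinc to the same extent from all IscU preparations so that iron can bind.

**Set the reaction conditions.** Each run needs 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, with 0.2 µM IscS added at time zero. Raising IscS is a poor answer to slow assembly because it multiplies +32 Da sulfur adducts. Keep IscU under 15 µM until you know whether your nebulizer tolerates more.

**Measure what formate costs you.** Even this buffer is partly inhibitory. Before collecting MS kinetics, run the reaction anaerobically in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, observing circular dichroism or absorbance at 456 nm. For absorbance, calculate ε = A/(IscU concentration × path length). The initial slope in formate divided by the slope in Tris/NaCl estimates the fraction of activity remaining. Any variants should fall in the same order in both buffers.

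**Collect the spectra.** Start a new reaction, infuse at once and write down the delay before the first scan. Acquire for 25–30 minutes, calculate the share of IscU signal carrying a cluster, and compare its rise with the optical trace.

**Verify the assignment.** Look for a gain of roughly 174–176 Da that increases by about 2 Da with iron-57 and 4 Da with sulfur-34 cysteine. Sulfur adducts alone are insufficient evidence, since they form without iron.

Finally, use your rates for comparisons within formate. They are not estimates of rates in the cell.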